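Does a faint signal mean that little is there? Botanists stain lignin, which stiffens plant cell walls, with phloroglucinol. The stain responds mainly to one building block, so an anther can stay pale while retaining lignin, probably of altered composition. Any total measured through one form of a substance can fall short like this. Keep that in mind when booking time with us.

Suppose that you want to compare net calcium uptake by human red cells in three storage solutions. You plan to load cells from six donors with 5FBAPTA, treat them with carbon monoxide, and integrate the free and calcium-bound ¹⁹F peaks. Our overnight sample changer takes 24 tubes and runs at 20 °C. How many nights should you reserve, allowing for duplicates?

Before counting tubes, consider that two peaks are being asked to represent all the chelator. Like the stain, they report certain forms and omit any others. If an omitted form holds calcium, your storage solutions will look better at excluding it than they are, however well the duplicates agree.

Red cells do contain such a form, probably the calcium complex attached to protein. It broadens into the baseline at 20 °C and, on limited evidence, holds about a third of the chelated calcium.

Please book a probe at 37 °C instead. After incubation, wash the cells in calcium-free saline and lyse them by freezing and thawing. Time one fully relaxed pilot spectrum that shows the broad peak near 7.3 ppm, and base your reservation on that. In every sample, add this peak to the one at 5.8 ppm, and divide by the sum of all three to obtain the bound fraction.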